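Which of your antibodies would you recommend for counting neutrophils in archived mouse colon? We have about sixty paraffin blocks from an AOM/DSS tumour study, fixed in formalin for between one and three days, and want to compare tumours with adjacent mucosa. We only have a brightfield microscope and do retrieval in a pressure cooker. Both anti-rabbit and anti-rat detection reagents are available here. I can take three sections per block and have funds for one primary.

I'd choose a rabbit anti-MPO validated for mouse paraffin sections. It also labels some monocytes, so check nuclear shape. Rat anti-Ly6G (1A8) separates those better, but distal colonocytes also express Ly6G, which could bias your comparison. How much shows in paraffin is uncertain, so it would need testing on healthy distal colon first.

1. Titrate the anti-MPO around the datasheet dilution on spare spleen, then check your shortest and longest fixed blocks.
2. Retrieve in pH 6 citrate for three minutes at pressure, trying pH 9 if staining is weak.
3. Quench with 3% hydrogen peroxide for ten minutes, block, incubate overnight at 4°C and detect with anti-rabbit HRP polymer, DAB and haematoxylin.
4. Count cells per square millimetre blind, pairing tumour with adjacent mucosa and excluding necrosis and lumen.

Use one section for MPO, one for H&E and keep one spare. Run a few spares without primary to confirm that the neutrophils' own peroxidase is quenched.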